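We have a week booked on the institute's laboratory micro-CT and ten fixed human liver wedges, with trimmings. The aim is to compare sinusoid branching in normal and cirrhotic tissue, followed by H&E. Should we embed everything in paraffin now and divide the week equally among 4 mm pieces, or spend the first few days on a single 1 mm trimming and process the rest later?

One schedule commits every specimen to a medium before you know whether your instrument can see through it usefully. Where a filler and the structure around it have similar densities, fine detail sits near the noise, and modest differences between machines can decide whether it appears.

That is probably the position with wax-filled sinusoids. If branches drop out in both groups, normal and cirrhotic liver could look misleadingly alike. Other laboratories' results won't settle this, because they are mixed, and even a scanner that does well on lung can show little in liver.

So start with the trimming. Embed it unstained, run a long scan with drift correction and phase retrieval, and stain sections from that same core. If the sinusoids on the slides can be tracked through the scan, continue in paraffin with equally narrow cores.

Otherwise, freeze-dry fixed, unstained spares, which should bring out the channels, and settle the timings before treating the wedges. Rehydration and embedding afterwards still allow H&E. Branching should largely be preserved, but volume can fall to around 30%, so measure each piece's shrinkage before comparing branches per cubic millimetre.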